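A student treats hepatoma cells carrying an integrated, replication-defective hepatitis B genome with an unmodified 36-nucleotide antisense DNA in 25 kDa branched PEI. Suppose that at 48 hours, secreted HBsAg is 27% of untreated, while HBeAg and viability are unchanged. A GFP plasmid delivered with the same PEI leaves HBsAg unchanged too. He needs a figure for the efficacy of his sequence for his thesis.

1. Has he shown that the sequence gives 73% knockdown?

He has not. DNA of this size forms complexes with branched PEI that can remove half or a little more of secreted HBsAg with no complementarity to the target. HBeAg and viability can remain normal, so they cannot prove specificity. His plasmid wells are blind to this effect, as either component alone would be.

2. What must he measure, and how does it change the answer?

He needs an irrelevant, unmodified, single-stranded 36-mer, delivered at an identical dose and PEI-to-DNA mass ratio. With targeting signal T and control signal C, specific knockdown is 1 − T/C. If C were 45%, that would be 1 − 27/45, or 40%. He should state T and C too, since the calculation assumes multiplying effects. The expected baseline rests on little evidence, so he cannot borrow it.

3. What would support real antisense activity?

The target transcript should fall relative to that control, and knockdown should persist with a second carrier, with uptake confirmed using a labeled oligo. A drop confined to HBsAg and to PEI implicates the complex.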